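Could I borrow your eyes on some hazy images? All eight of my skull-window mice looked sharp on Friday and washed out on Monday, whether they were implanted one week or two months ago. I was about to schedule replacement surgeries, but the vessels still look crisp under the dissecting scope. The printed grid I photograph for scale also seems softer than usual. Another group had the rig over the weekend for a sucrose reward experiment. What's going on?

My best bet is dried sucrose on the rig's objective. Eight windows of different ages wouldn't fail together, and the soft grid puts the problem in the imaging system. With crisp vessels under the dissecting scope, you can hold off on surgery.

Use the grid as your test object and work through these in order:

- Shine a flashlight across the front lens and any exposed filter or protective glass, looking for spots or a shiny film. Blow off dust, then use lens tissue dampened with distilled water, since sugar dissolves poorly in alcohol. Let any crust soften first, and wipe gently with a fresh tissue each pass. Finish with a cleaner approved for that lens if a greasy smear remains.
- If the glass is clean, check whether the optics were changed. An opened aperture, shifted focus ring or badly seated camera can all soften the image. Restore your usual positions and focus through the grid. Simple defocus will snap sharp at some height, whereas a film leaves it hazy throughout.
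- If the edges are sharp but the blacks look gray, compare exposure, gain and display scaling with Friday's files, and check binning while you're there. Then take a frame with your illumination off to catch stray light, such as a cue LED or an infrared lamp left on for their behavior camera.

Ask the other group where their spout sat and whether they moved, swapped or wiped anything, as that may save you the search. Once the grid matches an old image at the same settings, image one mouse to confirm.

If the haze persists, swap in another lens. If that cures it, have yours professionally cleaned, because liquid may have crept inside. If it doesn't, inspect the internal filters and camera window.

For future handovers, keep a reference grid image and a settings card at the rig, so a one minute check catches this before a mouse goes on.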